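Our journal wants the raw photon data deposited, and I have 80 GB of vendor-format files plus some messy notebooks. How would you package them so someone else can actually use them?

I would convert the files to Photon-HDF5 and deposit them alongside the untouched vendor originals. It is an open format that keeps timestamps and setup metadata together, and phconvert handles common PicoQuant and Becker & Hickl files. Check that photon counts and channel assignments survive conversion.

Organise by experiment, including background, calibration and instrument response measurements. Add a CSV manifest with one row per file, giving the sample, condition, replicate, figure panel and checksum. A short README should cover the instrument, dyes, burst selection, correction factors and where to start.

Don't polish every notebook. Make one that turns photons into burst tables and another that turns those into figures, using relative paths and an environment file with pinned versions. Include the burst tables as CSV, since many readers will need nothing more, plus a small example that runs in minutes.

Zenodo normally allows 50 GB per record, so request more space or use linked records, remembering that conversion adds volume. Dryad or your institutional repository may take it whole. Upload archives of a few gigabytes each, use CC0 or CC BY for data as the repository permits and MIT for code, and reserve the DOI for the manuscript.

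Before publishing, have a colleague reproduce one figure on another computer using only the README.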